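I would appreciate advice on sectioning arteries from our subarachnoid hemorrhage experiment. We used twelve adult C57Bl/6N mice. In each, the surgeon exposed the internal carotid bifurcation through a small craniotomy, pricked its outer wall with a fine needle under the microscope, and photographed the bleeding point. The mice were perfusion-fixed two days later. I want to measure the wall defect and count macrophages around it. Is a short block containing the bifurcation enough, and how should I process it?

Yes, a short block centered on the photographed point is appropriate.

Such a block becomes unreliable when the injury is made by a filament advanced blindly from the neck. In C57Bl/6 mice, that filament usually appears to perforate the proximal intracranial internal carotid, probably because it runs straight on where the artery bends. The site varies, so those experiments require collection from the carotid canal onward. Your surgeon punctured the artery from outside while watching it. No instrument had to negotiate the bend, and you already know where each hole is.

1. Match each specimen to its surgical photograph, using the branches as landmarks.
2. Remove the brain gently, dividing the internal carotid under direct vision so that traction does not damage the wound.
3. Trim a block containing the bifurcation and short lengths of all three adjoining vessels. Leave the adherent clot in place, since pulling it away may remove the plug and nearby cells.
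4. Record the orientation and embed the block so that the punctured segment will be cut transversely.
5. Collect numbered serial sections through the whole injured region. A needle hole is small enough to fall between widely spaced levels.
6. Stain alternate sections for elastin to identify the breach, and confirm intact wall before and after it. If it is not yet visible, consult the photograph and continue through the block.
7. Immunostain the intervening sections for a macrophage marker, including a negative staining control.
8. Measure the widest gap in the elastic lamina. Estimate its length from the number of sections it spans and their spacing.
9. Count macrophages within a fixed distance of the wound edge, and report one summary value per mouse.

You do not need pilot animals to locate the puncture, or decalcified sections of the skull base.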